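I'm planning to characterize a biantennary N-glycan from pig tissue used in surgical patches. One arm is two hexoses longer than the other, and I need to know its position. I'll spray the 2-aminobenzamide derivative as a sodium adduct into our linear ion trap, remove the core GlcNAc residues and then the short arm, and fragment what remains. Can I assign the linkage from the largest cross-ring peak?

A quick call from the largest peak could put your long arm on the wrong side. In a branched glycan, a 1→6 linkage can lose 90 Da more readily than 60 Da when the 3-arm comes off last, making it resemble 1→3. Whether your pig glycan behaves this way is untested, so acquire both cleavage orders.

Prepare the C-type ion with the branching mannose at its reducing end once as planned, and once by removing the short arm before the core. Fragment each and measure the losses of 60, 90 and 120 Da.

If roughly 4:6:1 in your planned order turns into roughly 5:3.5:1 with the core removed last, assign the long arm as 1→6. Assign 1→3 only if the 90 Da loss is at least five times each of the others in both spectra.

For any other outcome, leave the position open. Search for co-isolated fragments of equal mass, and calibrate with the monogalactosylated standards 6-G1 and 3-G1 before describing the material as a mixture.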